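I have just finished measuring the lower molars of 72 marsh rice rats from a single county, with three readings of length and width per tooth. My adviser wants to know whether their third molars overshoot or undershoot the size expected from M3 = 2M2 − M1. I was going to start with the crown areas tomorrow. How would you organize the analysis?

Run lengths alongside those areas from the start. An overshoot in one can be an undershoot in the other when widths follow their own trend, and both are defensible measures.

Average your replicates, then obtain D = (M3 − 2M2 + M1)/M1 for every rat, once from lengths and once from length times width. Bootstrap a 95% interval around each mean, reading positive values as overshoot. Give your adviser both directions, labeled by measure. Offer one verdict only if both intervals exclude zero on the same side. If they differ, examine width ratios first.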